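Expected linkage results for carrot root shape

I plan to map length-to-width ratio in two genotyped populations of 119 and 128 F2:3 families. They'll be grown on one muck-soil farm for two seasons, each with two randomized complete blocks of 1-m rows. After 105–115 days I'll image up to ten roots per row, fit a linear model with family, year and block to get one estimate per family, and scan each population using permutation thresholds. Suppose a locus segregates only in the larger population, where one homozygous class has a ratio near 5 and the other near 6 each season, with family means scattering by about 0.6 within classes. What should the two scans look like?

A linkage scan asks, at each position, how much of the variation among family estimates is explained by the genotype of their F2 parents. Peak height depends mainly on that fraction and the number of families.

Homozygous classes at 5 and 6 give an additive effect of 0.5. With 1:2:1 segregation and intermediate heterozygous families, the locus contributes a variance of 0.125. The within-class variance is 0.6 squared, or 0.36, so the locus explains roughly 26% of the total. For 128 families, the expected LOD is roughly 64 × log10(0.485/0.36), or about 8.

Could using one farm, with only ten roots per row, blur that signal? Sampling and plot noise are already included in the 0.6 scatter, randomization keeps field position from systematically tracking genotype, and the difference holds in both seasons. The estimate therefore stands.

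The larger population should show one clear peak at this locus, well above a typical permutation threshold of roughly 3.5 to 4. Chance could move its height by two or three LOD units. Linked markers will form broad shoulders, with a support interval of roughly 10 to 20 cM and allele effects separating the homozygotes by about one ratio unit.

The 119-family population should show only background fluctuation in that region, because it has no allelic contrast there to detect. Either scan may also have peaks elsewhere if other shape loci segregate.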